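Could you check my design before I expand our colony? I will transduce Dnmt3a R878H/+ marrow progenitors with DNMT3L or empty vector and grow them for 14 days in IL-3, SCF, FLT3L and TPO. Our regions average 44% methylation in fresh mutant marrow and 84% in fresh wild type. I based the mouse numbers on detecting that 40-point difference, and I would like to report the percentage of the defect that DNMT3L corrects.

A percentage calculated from 44% would credit DNMT3L with methylation that the cells regain anyway, and a design built on 40 points is likely to be underpowered. R878H is dominant negative, but heterozygotes retain some DNMT3A activity. Expect your empty-vector cells to remethylate partway, probably because these cytokines sustain high DNMT3A expression.

1. Lock the region list from the fresh comparison and score it in every arm. Your anchors are M = 44 and W = 84.

2. Run empty vector alone for all 14 days. From its mean, C, calculate the fraction corrected by culture, f = (C − M)/(W − M). This is the most valuable step, because the rise is known from few replicates in one culture system.

3. If you must commit before the pilot, use C = M + f(W − M) with f between 0.25 and 0.5. That range is only a planning guess. It puts your control at 54–64%, and you should plan for 64%.

4. Redo the power calculation for treated versus C. DNMT3L should bring these cells to about the wild-type level, so your largest likely effect is 20 points. With unchanged variance, sample size grows by about 1/(1 − f)², or fourfold here. Detecting partial rescue would take more.

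5. Divide each mouse's cells among empty vector, DNMT3L and a wild-type DNMT3A positive control, and harvest them together.

6. Test DNMT3L and empty vector in Dnmt3a-null cells as well. Neither should move much, since DNMT3L needs DNMT3A. If the null controls rise, inspect read coverage over the deleted exons for cells that escaped deletion.

7. Report (treated − C)/(W − C) using the measured day-14 control. To illustrate, if the control were 64% and the treated cells 74%, DNMT3L would have closed half of the remaining gap, whereas the fresh baseline would have credited it with three quarters of the original one.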